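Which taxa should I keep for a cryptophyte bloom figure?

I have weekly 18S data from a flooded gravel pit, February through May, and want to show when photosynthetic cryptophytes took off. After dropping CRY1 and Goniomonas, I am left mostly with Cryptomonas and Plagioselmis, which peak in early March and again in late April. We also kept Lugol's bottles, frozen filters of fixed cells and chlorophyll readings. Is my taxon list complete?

Filtering by name is the usual approach, but no taxon list makes this a photosynthetic curve. Cryptophytes without chloroplasts can be abundant and apparently get assigned to the very genera you kept. Either peak could be largely heterotrophs.

Draw the figure from your preserved cells. Count and measure chloroplast-bearing cryptophytes in settled Lugol's samples, then sum concentration times mean cell volume across taxa.

On the filters, run CARD-FISH (amplified fluorescent probing) with CryptoB and, separately, a CRY1 probe. Check specificity and that known phototrophs still fluoresce afterward. Counterstain with DAPI and score every positive cell for chloroplast autofluorescence. Divide plastidic positives by all eukaryotes counted, then multiply by eukaryotes per milliliter.

That concentration, or the biovolume, is your curve. Show reads separately and compare both with chlorophyll. Avoid a fixed correction, since the plastidic share shifts over time.

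The evidence for these hidden cells is limited, and their assignment is inferred. Subtracting CRY1 from your aplastidic counts will show how many heterotrophs lie outside that lineage in your pit.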